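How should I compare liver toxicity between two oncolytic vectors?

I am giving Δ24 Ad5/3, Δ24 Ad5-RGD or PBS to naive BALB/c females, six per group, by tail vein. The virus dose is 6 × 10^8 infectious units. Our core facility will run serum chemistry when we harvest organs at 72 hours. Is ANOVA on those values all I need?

Best answer: You also need a bleed at about 12 hours, PBS mice included. Capsids can destroy Kupffer cells early, and the associated enzyme spike may vanish before harvest, making a toxic vector look clean. Keep 72 hours too, as viral gene expression can bring serious delayed damage. Measure ALT, AST and LDH, then run ANOVA with Tukey's test separately for each time. Some Δ24 vectors show only the early spike in BALB/c mice, but results between labs are mixed, so check with a short pilot time course.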